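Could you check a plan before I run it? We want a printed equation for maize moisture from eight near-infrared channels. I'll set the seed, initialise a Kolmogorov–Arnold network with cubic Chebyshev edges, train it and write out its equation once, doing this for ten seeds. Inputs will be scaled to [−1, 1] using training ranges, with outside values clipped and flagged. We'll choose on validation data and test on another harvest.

Taking one equation per seed assumes that a repeat would give the same one. That can fail when a trained model is replaced by an approximation chosen from competing forms, probably because rounding differences tip the choices. With B-spline networks in pykan, where every edge must be matched to an elementary function, identical reruns can give good or useless equations although the network's score reproduces.

That trouble requires a conversion, however, and your edges are already polynomials. Writing out the equation just transcribes the trained coefficients, with no function to select and nothing to refit. Because you seed before initialising, the starting weights repeat too.

Go ahead with one run per seed. Choose on validation data as planned, then report that equation's coefficients, seed and test score beside the median and range for all ten.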